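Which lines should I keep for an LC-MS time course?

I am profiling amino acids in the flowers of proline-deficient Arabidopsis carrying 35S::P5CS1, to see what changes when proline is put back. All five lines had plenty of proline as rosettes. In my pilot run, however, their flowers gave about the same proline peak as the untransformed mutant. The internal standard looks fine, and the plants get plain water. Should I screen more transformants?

Keep your lines. 35S-driven P5CS can apparently become silenced around flowering, so replacements may fade too, leaving you nothing to profile. Water with 100 mM NaCl (5.84 g per liter) twice weekly from the onset of flowering through your last harvest. This can restore floral proline to roughly the unstressed wild-type level.

Grow wild type, mutant and transgenics with and without salt, because salt also induces native P5CS1. The evidence comes from one group, so check at least three inflorescence samples per treatment and genotype. Salted transgenics should clearly exceed salted mutants.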